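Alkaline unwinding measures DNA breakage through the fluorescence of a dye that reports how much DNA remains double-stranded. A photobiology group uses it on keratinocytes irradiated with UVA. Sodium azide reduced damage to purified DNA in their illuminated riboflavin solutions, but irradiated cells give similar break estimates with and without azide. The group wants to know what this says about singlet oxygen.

Measure keratinocytes kept dark with azide, matching concentration, time and temperature, before interpreting the irradiated wells. The reason follows from what each reading contains.

Within the assay's linear range, vehicle wells give V = V₀ + D, where V₀ is background and D is light-induced breakage. If azide prevents a fraction p but causes damage T through effects on living cells, its wells give S = V₀ + T + (1 − p)D.

Thus S − V = T − pD. Equal readings could mean either no protection or protection cancelled by injury. Purified DNA cannot reveal T, whereas dark azide wells give S₀ = V₀ + T. Rearranging yields p = 1 − (S − S₀)/(V − V₀).

Use this only with low, similar baselines, since injured cells may stop responding additively. Otherwise, reduce the azide and retest its protection of purified DNA, or replace it. Singlet oxygen's role meanwhile remains undetermined, and any later attribution needs independent confirmation.

Azide may prove usable. Even carboxy-PTIO, which alone can heavily damage lymphocyte DNA, seems harmless in some other systems, so let your own dark wells decide.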